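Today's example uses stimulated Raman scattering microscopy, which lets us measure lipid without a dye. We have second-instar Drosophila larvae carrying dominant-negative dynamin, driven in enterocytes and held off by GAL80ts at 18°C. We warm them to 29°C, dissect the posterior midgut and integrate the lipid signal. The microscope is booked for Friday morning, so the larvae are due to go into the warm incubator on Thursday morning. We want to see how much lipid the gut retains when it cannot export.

Change that schedule, and warm them about six hours before you dissect. You might expect a full day to give a stronger block and a fatter gut. But droplets increase within three hours, fill most of the posterior midgut by six, and are strongly reduced by twenty-four. Friday's images could look normal, or even lean, and a better microscope cannot recover lipid that has already gone.

Why would it go? Export seems to require endocytosis of lipid transfer particle, so it fails quickly. Dynamin also helps with some delivery to the plasma membrane, so uptake may fail later while the cell keeps consuming its stores. That explanation has not been tested.

The timings themselves rest on qualitative imaging, so check them on your own food. Stain with Nile red at 0, 3, 6, 9, 12 and 24 hours, alongside driver-only larvae warmed identically. Take the earliest time that resembles lipophorin knockdown. Then stagger your shifts onto prewarmed food so that every gut has the same induction time. If droplets are sparse, look earlier first.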